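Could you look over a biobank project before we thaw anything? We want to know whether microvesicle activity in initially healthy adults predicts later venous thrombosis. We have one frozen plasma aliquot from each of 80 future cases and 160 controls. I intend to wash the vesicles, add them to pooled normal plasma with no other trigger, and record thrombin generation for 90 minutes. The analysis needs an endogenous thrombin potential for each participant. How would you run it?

Block the pool's tissue factor pathway inhibitor (TFPI). It damps healthy people's vesicles, leaving most curves unfinished even without corn trypsin inhibitor, and excluding those participants would bias your screen.

Use plasma free of corn trypsin inhibitor, and preincubate it with inhibitory anti-TFPI antibody. One C-terminal antibody works at 100 µg/mL for 15 minutes at 37°C. You need both changes. Add no phospholipid, which could erase case-control differences.

Check your reagents with weak, expendable donor vesicles and a vesicle-free blank in treated plasma. Thaw the collection once that curve finishes and the blank stays flat.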